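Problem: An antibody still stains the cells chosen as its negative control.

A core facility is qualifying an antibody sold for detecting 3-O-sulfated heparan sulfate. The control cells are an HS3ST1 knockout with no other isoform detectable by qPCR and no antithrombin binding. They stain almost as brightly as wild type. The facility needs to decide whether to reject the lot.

Cells can lack antithrombin binding and detectable HS3ST transcripts yet retain most of their 3-O-sulfation. Antithrombin recognizes only some motifs, and transcript assays do not measure products, so this staining could be specific. Postpone rejection and check the control itself, since the frequency of such retention is poorly known. Quantify lyase-released 3-O-sulfated tetrasaccharides and disaccharides from both genotypes by LC-MS/MS against carbon-13 standards. Use the knockout as a negative control only for structures shown to disappear. Without that measurement, record the antibody's specificity as unresolved.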